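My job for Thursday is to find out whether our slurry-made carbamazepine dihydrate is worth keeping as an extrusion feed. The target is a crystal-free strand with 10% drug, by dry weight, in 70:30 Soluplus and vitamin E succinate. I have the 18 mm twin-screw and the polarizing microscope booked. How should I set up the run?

Shaking everything together in one bag is tempting, but hands-on experience says the hydrate loses its edge that way, and I could reject it unfairly. Worked into molten carrier, it goes amorphous near 60 °C, while anhydrous drug leaves crystals. So I'll melt polymer and plasticizer upstream at 140 °C, then cool everything from the drug port onward toward 60 °C. I must watch the torque, which will climb about sevenfold. I'll give the dihydrate its own feeder, right before a 90° kneading element, and judge it on that strand.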